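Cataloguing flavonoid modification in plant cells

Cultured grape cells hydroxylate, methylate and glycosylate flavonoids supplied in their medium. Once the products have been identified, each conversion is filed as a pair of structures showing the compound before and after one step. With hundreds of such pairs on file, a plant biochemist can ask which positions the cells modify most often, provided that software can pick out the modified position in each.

A quick tally from RXNMapper could count untouched carbonyl groups as modified sites. The files omit oxygen, methyl and sugar donors, and the likely trouble is that existing atoms get mapped into the additions. Align by maximum common substructure, then mark atoms whose bonding changes. Expect roughly a fifth more of all records to be exactly right. LocalMapper offers similar accuracy. These expectations may not transfer to plants, so annotate a random subset manually, keep exact, partial and neighbour-only scores apart, and search partial matches for displaced atoms.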